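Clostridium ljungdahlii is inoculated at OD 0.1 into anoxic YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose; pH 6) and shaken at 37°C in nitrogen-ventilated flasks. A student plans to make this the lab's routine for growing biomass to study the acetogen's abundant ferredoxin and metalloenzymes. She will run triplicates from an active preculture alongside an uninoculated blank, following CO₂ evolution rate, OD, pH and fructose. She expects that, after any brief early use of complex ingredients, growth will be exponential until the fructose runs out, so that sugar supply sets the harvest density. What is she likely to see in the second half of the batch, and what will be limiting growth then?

Fructose sets the harvest only if everything else lasts. Five grams per litre is 28 mM, enough with the complex ingredients for roughly 1 g/L of dry cells. Amino acids, phosphorus and vitamins should be ample in 26 g/L of extract and digest, and cysteine supplies sulfur.

Nitrogen ventilation removes CO₂, the acetogen's electron acceptor. However, fructose breakdown generates it inside the cells, and stripping should hurt most early, when production is lowest. Acidification is a stronger late risk, since complete fermentation could give 55–80 mM acetic acid with mainly peptides to buffer it. Its effect should build as the sugar is consumed.

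The recipe also contains no added metals, and deionised water supplies essentially none. Assuming a few tens of micrograms of iron per gram of complex ingredients gives about 0.5–1 mg/L, not all of it available. That would suit many heterotrophs, but cells rich in ferredoxin and iron-sulfur enzymes may need around 1 mg per gram. Available iron could therefore run out partway through the batch. Existing enzymes would keep working, but total catalytic capacity would stop increasing.

The expected signature is a CO₂ evolution rate that flattens or slowly declines while fructose remains, with OD rising roughly linearly and pH continuing to fall. Sugar exhaustion would instead give a rising rate followed by an abrupt drop. Because the iron budget is approximate and acid also slows growth, the planned measurements alone cannot establish the cause.

The best prediction is a slower, non-exponential second half limited by iron, which also risks depleting the very proteins she wants. Before adopting the routine, she should run parallel flasks with about 50–100 µM added ferrous sulfate at the same starting pH. Longer exponential growth would confirm that iron belongs in the recipe.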